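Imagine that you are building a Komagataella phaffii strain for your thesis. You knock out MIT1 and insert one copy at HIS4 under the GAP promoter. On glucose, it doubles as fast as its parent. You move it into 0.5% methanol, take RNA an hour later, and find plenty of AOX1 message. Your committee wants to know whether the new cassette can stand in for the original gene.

Before you say yes, think about the next three hours. Your strain had a head start because it already contained Mit1. Now the parent turns its own gene up steeply, while your GAP supply may sag. Expect to be overtaken, with less AOX1, less DAS, slower growth, and formaldehyde that takes longer to disappear.

So make copy number your variable. Build and verify strains with one, two, and perhaps three copies, and put a native-promoter complement next to them. Follow MIT1 and its targets from before the shift through each of the first four hours. Normalize to ACT1, put everyone on the scale of the glucose-grown control, and aim for what that control reaches on methanol. Then watch growth for days, measuring formaldehyde with Nash reagent as you go. Keep the fewest copies that match on both counts. That may be two, but the evidence is slim, so check.

Have you now rebuilt the original? Try 0, 0.01, 0.1, and 1% methanol for two to three hours. Native AOX1 and DAS expression peaks around 0.1%, and you shouldn't expect extra copies to restore that response. If your thesis needs it, leave the promoter alone.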